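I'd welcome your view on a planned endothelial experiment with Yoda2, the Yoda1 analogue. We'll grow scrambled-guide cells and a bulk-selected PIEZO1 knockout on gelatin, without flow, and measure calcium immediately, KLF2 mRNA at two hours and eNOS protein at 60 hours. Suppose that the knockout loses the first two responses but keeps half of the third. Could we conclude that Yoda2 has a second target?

Your comparison changes both the duration and the kind of readout, in a population that may be genetically mixed. Sustained dosing can give a compound other ways to act. But a few cells with an intact target might also escape a brief assay and contribute to a cumulative one.

The eNOS residual would fit either account, so announcing a second target could misname ordinary PIEZO1 signalling. Equally, the missing calcium and KLF2 responses wouldn't make eNOS wholly channel-dependent.

With Yoda1, silencing the acute response often removes the slow effects and sometimes doesn't. Laboratories disagree, and whether Yoda2 behaves similarly in endothelium needs testing. You could claim partial dependence for eNOS, with the remainder unexplained.

To go further, estimate dependence for each endpoint across several doses and at least three independent experiments. Divide the knockout's log fold change over vehicle by the control's, and give an interval, since "half" means little if the control barely responds. Then repeat the 60-hour treatment in validated null clones. A residual caused by functional cells should vanish there, whereas an off-target one should remain.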